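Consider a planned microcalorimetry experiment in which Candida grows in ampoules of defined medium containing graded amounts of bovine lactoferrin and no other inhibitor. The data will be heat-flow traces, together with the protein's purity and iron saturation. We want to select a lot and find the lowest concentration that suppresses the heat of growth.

Heat reflects growth, which depends on dose, iron saturation and product. Empty sites equal 2 × molar protein concentration × (1 − fractional saturation). If these alone determined inhibition, equally depleted products would match. Yet in conventional inhibition assays, very pure material can stay roughly eightfold weaker than dairy powder, for unknown reasons.

Potency must therefore be measured, so titrate two sources together in your ampoules. If they differ beyond replicate scatter, test each untreated, iron-depleted and iron-loaded. Fixing source isolates iron, while comparing similarly depleted portions isolates source. Select the lot by its measured inhibitory concentration.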